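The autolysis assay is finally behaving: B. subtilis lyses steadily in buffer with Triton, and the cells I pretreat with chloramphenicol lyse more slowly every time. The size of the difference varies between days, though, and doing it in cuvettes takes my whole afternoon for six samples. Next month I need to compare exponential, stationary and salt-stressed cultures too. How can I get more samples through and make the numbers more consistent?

Move to a 96-well plate reader, using 200 µL per well in triplicate and reading OD600 every five minutes at a fixed temperature, with shaking. Add Triton last by multichannel, avoiding bubbles, and check one run against cuvettes. Without a reader, stagger tubes and read them in rotation.

The variation probably comes from culture state and handling, so fix the harvest OD, chloramphenicol exposure and time from washing to reading. Start everything near the same OD, and include untreated exponential cells, no-Triton controls and blanks on every plate.

Normalise to starting OD and express each lysis rate relative to that day's control, over at least three independent days. Salt-stressed cells can lyse from osmotic shock during washing, so compare ordinary and osmotically matched buffer first, with controls in both.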